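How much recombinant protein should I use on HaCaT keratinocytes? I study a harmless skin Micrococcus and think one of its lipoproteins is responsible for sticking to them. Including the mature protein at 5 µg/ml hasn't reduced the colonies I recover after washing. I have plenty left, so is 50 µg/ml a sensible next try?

First get a competitor that demonstrably binds keratinocytes without binding Micrococcus. Mature lipoproteins can settle back onto bacteria and glue them to cells, so a higher dose might push your counts up considerably. Stain each partner separately with tagged protein, including antibody-only samples. If both are positive, try deleting the N-terminal region, then confirm that only HaCaT cells stain. Titrate that construct next to your original and an unrelated protein. Look for colonies to decrease with the construct and increase with the original. Nobody knows how widespread this gluing is, but those checks will tell you about your strain.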